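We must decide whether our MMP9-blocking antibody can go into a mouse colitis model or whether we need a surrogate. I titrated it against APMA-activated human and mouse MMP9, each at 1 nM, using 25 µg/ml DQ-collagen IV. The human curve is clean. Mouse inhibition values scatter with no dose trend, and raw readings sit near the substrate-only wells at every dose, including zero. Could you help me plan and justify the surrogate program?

Your mouse wells without antibody are already at blank level, so this plate has not tested whether the antibody blocks mouse MMP9. Percent inhibition is 100 × [1 − (inhibited − blank) / (uninhibited − blank)], and your denominator is essentially zero. That explains the scatter.

The collagen reagent is human, and at 1 nM mouse MMP9 reportedly fails to digest it detectably even when active. Hold the surrogate decision until you have a working assay.

Test both enzymes on 25 µg/ml DQ-gelatin for 30 minutes, starting at 0.25 nM human and 1 nM mouse. Adjust until rates are proportional to enzyme and clearly above blank. The species difference rests on limited evidence, but mouse activity here, together with your human collagen curve, would confirm a pairing problem. If gelatin is also flat, troubleshoot activation or enzyme quality.

Then repeat both antibody titrations on gelatin. Mouse inhibition at achievable concentrations supports advancing your antibody. Inhibition of only the human enzyme supports a surrogate. Your collagen plate does not predict matrix digestion in the mouse gut.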